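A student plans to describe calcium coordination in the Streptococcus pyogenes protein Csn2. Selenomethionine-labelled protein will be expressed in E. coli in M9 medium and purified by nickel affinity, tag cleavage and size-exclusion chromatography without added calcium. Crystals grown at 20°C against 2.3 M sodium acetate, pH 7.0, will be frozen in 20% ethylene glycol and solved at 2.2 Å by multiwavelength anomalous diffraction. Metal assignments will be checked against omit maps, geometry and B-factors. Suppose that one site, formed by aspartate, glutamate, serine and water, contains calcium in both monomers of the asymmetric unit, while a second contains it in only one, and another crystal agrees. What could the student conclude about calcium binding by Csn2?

Calcium binds proteins through oxygen atoms, typically six to eight at roughly 2.3–2.5 Å. At 2.2 Å resolution, omit density, geometry and B-factors together can reasonably identify it and show whether a site is filled. Because none is added, bound calcium must have come from the culture or trace contamination and been retained.

Could selenomethionine have emptied a site? It is almost the same size and shape as methionine, and that side chain is not a normal calcium ligand. Both monomers also carry the same substitution, yet one fills the second site, so labelling is a poor explanation for the difference.

The student can conclude that Csn2 has two calcium-binding sites under these conditions. The aspartate, glutamate, serine and water site is consistently occupied, suggesting that it holds calcium firmly. The second is reproducibly occupied in only one monomer, consistent with more labile binding that depends on local conformation or crystal packing when calcium is scarce. The structure defines the coordination at each, although it does not measure their affinities.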